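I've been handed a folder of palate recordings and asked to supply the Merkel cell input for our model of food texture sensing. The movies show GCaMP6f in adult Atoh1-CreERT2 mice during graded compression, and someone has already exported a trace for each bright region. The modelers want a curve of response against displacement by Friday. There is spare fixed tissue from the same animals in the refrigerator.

Before fitting anything, I need to know whose responses these are. In adult oral tissue, this driver can put most of the GCaMP into non-Merkel cells. They respond to compression too, with signals that can be larger and travel as waves. Motion correction won't remove real calcium activity, so I could deliver an excellent fit for the wrong cell type.

I'll start by staining the spare tissue for GFP and keratin 8 (K8) to identify Merkel cells. Double-positive over GFP-positive gives specificity, and double-positive over K8-positive gives coverage. I'll use areas if I can't separate cells. Specificity decides the matter. The evidence against this driver is narrow, so our cross could still pass, in which case I'll reanalyze the movies cell by cell.

If it fails, Friday's curve must be called a labeled epithelial response, unless I can match individual responders to K8. More tamoxifen is unlikely to help. For a Merkel curve, I would then need to do the following.

1. I'll obtain VGLUT3-Cre;GCaMP6f mice and repeat the stain, watching for labeled sensory fibers. If we add gingiva, only clustered cells will qualify.
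2. I'll peel the flat palate behind the rugae after 1–1.5 hours in room-temperature dispase, then set it basal side against the coverslip beneath 1.5–2% low-melting agarose, about a millimeter thick.
3. Imaging from below, I'll apply one-second presses with a flat probe at increasing depths, waiting 45–90 seconds between them.
4. I'll end with 75 mM KCl to distinguish silent cells from dead ones.
5. I'll align frames, drop unfocused ones, subtract background, and calculate (F − F0)/F0 relative to baseline for single 9–12 µm bodies, excluding irregular patches and cells that never recover.

Then I can fit amplitude against displacement. I'll supply the responding fraction separately, since most healthy Merkel cells may stay silent.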